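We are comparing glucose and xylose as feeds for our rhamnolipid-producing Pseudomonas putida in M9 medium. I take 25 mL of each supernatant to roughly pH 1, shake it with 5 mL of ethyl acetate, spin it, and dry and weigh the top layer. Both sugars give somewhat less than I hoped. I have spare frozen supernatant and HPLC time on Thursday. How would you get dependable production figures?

Most people would first add more acid or extract the water again. Neither is likely to help, because your water is probably already depleted. At pH 1, a heavy interphase tends to form between the liquids, and it can cost you half the product or more. Too little acid promotes it as well.

1. Reserve some of each supernatant for HPLC.
2. Bring 25 mL to pH 3.0. This is the key change, so reverse any overshoot with NaOH now.
3. Shake with 5 mL of ethyl acetate for 30 minutes at room temperature and about 250 rpm.
4. Spin, note both phase volumes and retain any boundary material.
5. Convert HPLC concentrations into starting, aqueous and organic masses, S, A and O.

Compare the sugars using S, and judge extraction by O/S. The shortfall, (S − A − O)/S, estimates what the interphase holds.

Trapping by protein is the likely explanation, but the evidence is limited. If the layer remains, try pH 2, 3, 4 and 5 in triplicate and favour high organic recovery with a clear boundary.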